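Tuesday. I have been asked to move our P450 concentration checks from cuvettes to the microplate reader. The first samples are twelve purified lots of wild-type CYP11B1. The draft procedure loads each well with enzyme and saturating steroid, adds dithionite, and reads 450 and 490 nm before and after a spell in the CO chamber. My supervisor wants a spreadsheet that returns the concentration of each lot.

What catches my eye is that the enzyme is CYP11B1, which dithionite reduces only partway even with substrate bound. Whatever stays ferric ignores CO, so my spreadsheet would understate the lots, and two wavelengths would never tell me. I need whole absolute spectra against matched protein-free wells, plus the actual path length, l, in centimetres.

I will replace the steroid with 5 mM Cymal-5, which permits complete conversion of the wild type. Then I will add dithionite, scan, expose to CO and follow the 448 nm band to its maximum. Only if no 392 nm peak survives will I subtract the pre-CO scan and calculate stock µM as (ΔA450 − ΔA490) × dilution / (0.091 × l).

Since our plate format is unvalidated, parallel wells will get 400 µM 11-deoxycorticosterone alone. After a clean high-spin shift, A393 × dilution / (0.096 × l) gives my cross-check, although it may include inactive heme. I will report that number wherever reduction stalls or P420 builds up. Nothing containing Cymal-5 goes on to activity testing, as it may mimic substrate.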